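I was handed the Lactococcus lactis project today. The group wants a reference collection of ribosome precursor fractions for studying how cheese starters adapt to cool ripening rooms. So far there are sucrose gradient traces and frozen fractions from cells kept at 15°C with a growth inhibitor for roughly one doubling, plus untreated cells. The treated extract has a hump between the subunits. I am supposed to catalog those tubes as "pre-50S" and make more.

What would justify that label? At present I have only a position at one late time. Untreated cells tell me that the drug caused the hump, but not how. E. coli can develop a particle around 40S after a doubling in vancomycin at this temperature, and that drug acts on the wall. Lysis might explain it, though the evidence is scant and I cannot assume Lactococcus behaves alike. Still, I could be about to bank debris that happens to run with precursors.

I need fresh cultures, with MICs and doubling time measured at 15°C. Every harvest gets a vehicle control, a wall inhibitor and a translation inhibitor. I should be prepared for humps from both control drugs.

Timing will tell me the most for the least work. I will put [14C]-uridine in with the drugs and follow counts and A260 at around 1%, 15% and 100% of a doubling. If my hump waits until the end, I will suspect damage. I will also check turbidity and leaked RNA, and work from earlier harvests if cells are bursting or the wall control sprouts a peak.

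Next, what is in it? Absolute 16S and 23S amounts will show which subunit it belongs to. Primer extension will give immature/total 5′ ends, which I must compare with the same vehicle fractions because normal free subunits include unprocessed RNA. Mass spectrometry against 15N-labeled ribosomes will reveal missing proteins, but decay could explain those, so I want bound assembly factors as well.

Then, can it finish? I will wash away the inhibitor, add a 1000-fold excess of cold uridine and look for counts moving into 50S and 70S over three hours or more. A vehicle chase will show how much comes from leftover label.

I will not call the drug a direct assembly inhibitor unless bulk translation, cell-free translation and ribosomal protein synthesis hold up above its MIC. For now, the tubes get marked "unidentified, about 40S."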